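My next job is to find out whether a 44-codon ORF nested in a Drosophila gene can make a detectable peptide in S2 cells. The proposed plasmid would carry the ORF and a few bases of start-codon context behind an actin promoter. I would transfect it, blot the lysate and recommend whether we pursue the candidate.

The insert leaves out nearly all the native leader. For human SEP53BP1 in HEK293T cells, that omission leaves a plasmid making abundant mRNA and no detectable protein, so a blank lane here could mislead me. Whether fly ORFs share this behavior is unproven, but the same remedy is my starting point: retain the complete leader and mutate its upstream AUGs. I'll build that version, check protein and RNA against the bare insert and empty vector, and confirm any band with a start-codon mutant before making my recommendation.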